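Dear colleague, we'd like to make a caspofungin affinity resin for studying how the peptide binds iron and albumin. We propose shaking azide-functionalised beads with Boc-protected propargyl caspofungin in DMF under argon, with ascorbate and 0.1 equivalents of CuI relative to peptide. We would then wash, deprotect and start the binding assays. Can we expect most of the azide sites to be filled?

I wouldn't assume so, because the molecule being coupled has an affinity for metals and will be far more plentiful than the metal doing the coupling. In such mixtures the catalyst can be soaked up by its substrate, even when the most obvious binding groups have been capped.

Your dissolved peptide could keep the copper among its hydroxyls and amides, then carry it away in the washes. You might have nearly blank beads, and read their behaviour as evidence that immobilised caspofungin binds nothing.

In solution, caspofungin can fail to give any click product without a ligand despite its Boc groups, probably because it sequesters copper. Some labs do manage to label it, so results are mixed, and for beads this remains a suspicion to check.

Add 2,2′-bipyridine from the beginning. Try 0.2 equivalents premixed with 0.2 of CuI, and 0.4 of ascorbate, as unoptimised amounts relative to peptide. First couple a little peptide to a soluble azide, and confirm the summed mass by LC-MS after two hours. Then run a small portion of beads, and measure how much peptide stays on after thorough washing, compared with a copper-free control, before interpreting any assay.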